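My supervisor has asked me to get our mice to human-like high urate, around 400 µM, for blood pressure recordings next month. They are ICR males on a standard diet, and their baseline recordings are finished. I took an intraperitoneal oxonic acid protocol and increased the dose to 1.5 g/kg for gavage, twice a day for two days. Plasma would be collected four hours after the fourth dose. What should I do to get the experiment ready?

Find out what concentration you can actually reach before booking the recordings. Increasing an injected dose for oral use does not guarantee a response, and your treated mice may look just like saline controls at four hours. Giving 1.5 g/kg inosine alongside each dose should help, but only to roughly 120 µM. That is the low edge of normal for people and far short of your target.

Start with four small groups receiving vehicle, oxonic acid, inosine or both. Measure urate about one, two, four and eight hours after the last gavage, so that a brief peak is not mistaken for no response. If a modest rise still serves your question, compare blood pressure under the combination with that under oxonic acid alone, and use the inosine group to detect its own cardiovascular effects.

You could also pilot a week of oral potassium oxonate at 250 mg/kg daily. It can raise urate without a precursor in Kunming mice, although the magnitude is uncertain and the accompanying kidney injury could itself alter blood pressure. Labs do not all see the same responses, so verify either regimen in your colony.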